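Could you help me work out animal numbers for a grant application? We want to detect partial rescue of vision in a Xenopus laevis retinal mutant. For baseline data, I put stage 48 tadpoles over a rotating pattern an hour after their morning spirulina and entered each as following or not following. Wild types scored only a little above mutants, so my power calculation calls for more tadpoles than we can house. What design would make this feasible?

The natural first move is to add clutches or exclude animals that did not move. Neither repairs this baseline. Recently fed tadpoles often sit still, and a stationary animal has no direction to score:

Observed following = fraction scorable × fraction of those that follow.

If half sit still in each group, the gap between genotypes halves. Excluding them throws away half your sample. Collect a new baseline first.

1. End the last meal 24 hours ahead by transferring every genotype to clean medium. Give no spirulina until testing is over.
2. After 15 minutes of rotation, record clockwise, counterclockwise or other, noting how many are motionless.
3. Reverse the pattern, score 15 minutes later, and average the two following fractions.
4. Feed straight away, then redo the power calculation with these values.

The best fast length has not been established, so use this run to check that most animals swim and remain healthy. If the grant also includes shock-avoidance training, provide food before and during those sessions, since hungry tadpoles learn poorly.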